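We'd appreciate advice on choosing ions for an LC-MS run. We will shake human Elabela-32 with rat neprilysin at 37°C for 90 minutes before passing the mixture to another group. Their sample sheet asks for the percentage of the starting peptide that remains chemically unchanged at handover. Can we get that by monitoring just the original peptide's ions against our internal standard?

Yes, you can. Those ions mislead when the question is whether neprilysin cuts Elabela-32, because the peptide can oxidize while remaining full length, and that loss would be mistaken for cleavage. Your colleagues want the chemically unchanged amount, so an oxidized molecule is a real loss for their purpose.

Measure the unmodified peptide at time zero and at handover, injecting each sample promptly. Divide each area by its internal standard area, then divide the final ratio by the initial one and multiply by 100. Enter that figure as the percentage remaining unchanged.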